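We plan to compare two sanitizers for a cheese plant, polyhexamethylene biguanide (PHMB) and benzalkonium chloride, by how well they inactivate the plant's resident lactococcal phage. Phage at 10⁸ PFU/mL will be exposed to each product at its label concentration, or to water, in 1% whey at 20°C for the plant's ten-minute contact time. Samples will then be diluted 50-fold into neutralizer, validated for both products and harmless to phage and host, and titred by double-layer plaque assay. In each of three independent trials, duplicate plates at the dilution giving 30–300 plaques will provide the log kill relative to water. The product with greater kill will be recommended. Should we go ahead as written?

We start with phage, whey and sanitizer in a tube. Whey may consume the two products unequally, but that belongs in a comparison under plant conditions. Ordinary decay and handling losses are covered by the water control.

During those ten minutes, though, phage can leave the count without being inactivated. PHMB is a polycation that can bridge negatively charged particles, including phage and whey proteins. At 10⁸ per mL, diffusion brings phage together over tens of minutes, so clumping among phage alone should be modest. But whey supplies far more material, and the resulting flocs could gather infectious phage, settle or stick to the tube. Benzalkonium chloride can also precipitate protein, but we have no reason to expect a small surfactant and a polymer to do so equally.

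Next we dilute into neutralizer. Its validation disposes of continued killing and harm to the lawn, but does not normally show that existing flocs come apart. On the plate, a floc carrying a hundred infectious phage gives one plaque, which we would read as two logs of kill. The water control would not reveal this, and three trials would simply reproduce it. In the plant, that material could later disperse into milk and infect the starter.

Then we count. Assuming we plate 0.1 mL, 30 plaques from the undiluted neutralized sample corresponds to about 3.8 logs of kill. That is a usable range, and exceeding it would be obvious. Trapping, however, would look just like success, and although we cannot predict its size, it could reverse the ranking.

We should therefore add a recovery step before going ahead. In parallel tubes, we neutralize the entire contents and titre before and after a dispersal treatment, such as high salt with mixing, shown to release flocculated phage without harming them. If titres hold steady, the original comparison stands, and if they rebound, we rank on the recovered counts. As written, we run a real risk of recommending the better flocculant.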